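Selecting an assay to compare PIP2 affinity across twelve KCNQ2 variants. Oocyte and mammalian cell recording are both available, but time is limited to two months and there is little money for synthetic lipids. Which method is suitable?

Record each variant with KCNQ3 in CHO cells, with and without PIP5K, keeping channel DNA constant. Compare current densities at +40 mV. A larger fold increase than wild type suggests lower apparent affinity. Check surface expression and list incompletely rescued variants separately, since they may have other defects.

Depletion alone can reverse the ranking, because a variant can resist it yet need more PIP2. For complementary kinetics, use Ci-VSP in oocytes (Dr-VSP in CHO cells for poor expressers). Inject about 5 ng each of KCNQ2, KCNQ3 and VSP cRNA, and record after two to four days.

Apply conditioning steps from −60 to +80 mV for 5 to 10 seconds, each followed by a fixed test pulse, allowing a minute or two for recovery. Compare half-inhibition voltage, decay and recovery in eight to ten oocytes per variant across two batches, with daily wild-type and no-VSP controls.

Save any lipid money for inside-out diC8-PIP2 curves on wild type and the two most interesting variants.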